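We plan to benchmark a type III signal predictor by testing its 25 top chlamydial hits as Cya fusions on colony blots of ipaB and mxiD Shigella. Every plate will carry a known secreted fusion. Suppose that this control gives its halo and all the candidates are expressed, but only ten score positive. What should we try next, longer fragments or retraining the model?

Most people would suspect the antibody or transfer, but the control halo shows that both work.

Both of your options treat the reference method as the truth. If a reference misses real cases, its omissions get charged to whatever is being evaluated. Colony blots do miss secreted fusions, though the reason isn't known, so you could underrate the predictor and then retrain it on wrong labels.

Your next experiment is to take all 15 remaining fusions, unchanged, into liquid culture. Collect pellets and supernatants from both strains in exponential growth, concentrate the supernatants about 25-fold, and probe for Cya. For each construct, verify that cAMP receptor protein is retained and that ipaB secretes IpaD.

To avoid flattering the model instead, measure release against how much fusion is made, using known secreted and non-secreted fusions as references. Count a trace from a very abundant fusion as negative, and credit a prediction when a clear share leaves ipaB but not mxiD.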